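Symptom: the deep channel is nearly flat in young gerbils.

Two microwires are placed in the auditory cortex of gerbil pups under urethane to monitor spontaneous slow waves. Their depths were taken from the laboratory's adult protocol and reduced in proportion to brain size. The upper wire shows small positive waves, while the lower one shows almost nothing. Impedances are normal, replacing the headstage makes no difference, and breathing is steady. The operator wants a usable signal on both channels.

Map the full cortical depth in pups of the same age before changing any more hardware. A healthy wire can read almost nothing if it lies where the waves reverse polarity, and that depth can shift considerably during development.

The precedent is rat hindlimb cortex under urethane. At days 14–16, delta waves change sign gradually at about 750–900 µm, in layers IV–V, with their largest negativity in layer VI. Adults reverse near 400 µm and peak in layer V. Layer thickness is similar, but the young middle layers do not yet generate strong synaptic sinks. A wire aimed at the adult negative peak can thus land near the juvenile minimum, and scaling by brain size does not correct this. The evidence is limited to one area and anaesthetic in rats, so test the explanation in your gerbils.

1. Insert a linear probe spanning the cortex in several pups. Reference it to a neck wire, as a nearby reference distorts the landmarks.
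2. Align the recordings to the pia and plot mean squared voltage at 0.5–3 Hz against depth.
3. Find the trough and inspect simultaneous waves on both sides. Positive waves above and negative waves below confirm a reversal, even without a clean null.
4. Calculate the median depth and spread. If your lower wire lay in this zone, placement is the likely cause.
5. Where the result is doubtful, calculate −[V(z+h) − 2V(z) + V(z−h)]/h² for depth z and spacing h. This is proportional to current source density and shows where the sinks lie.
6. Mark the tracks and identify layers after dividing histological depths by √(processed section area / original area).
7. Move the lower wire to a cortical depth that is reliably negative, keeping the upper wire in the positive zone.

Juvenile signals may remain weak after repositioning. Repeat the mapping whenever the age changes.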